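Finding two boxes of insect larvae equally warm at harvest, a hasty observer would credit any growth difference to nutrition. Yet each moist feed heats on its own schedule, probably through microbial activity and larval growth. One box may have overheated days earlier and cooled since.

Brain imaging offers a similar trap. Manganese injected into mouse cortex travels along nerves and brightens their targets on MRI. Some targets light up within hours and dim by the next day, probably as removal overtakes supply, so a late scan understates them. In each case, the final state is a poor record of what came before.

**Worked case**

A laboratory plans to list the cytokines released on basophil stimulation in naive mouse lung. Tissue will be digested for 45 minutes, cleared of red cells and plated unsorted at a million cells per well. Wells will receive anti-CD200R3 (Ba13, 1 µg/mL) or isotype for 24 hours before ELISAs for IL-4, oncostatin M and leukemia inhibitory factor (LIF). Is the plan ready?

The plan leaves a whole day unobserved. Stimulated and control wells, like the two boxes, could diverge and meet again, and individual cytokines, like brain regions, need not keep the same schedule. The list would then be too short. LIF is the likely omission, since it can be elevated at 3 hours and indistinguishable from controls at 24, for reasons not established.

Unlike the earlier cases, however, this one may not be rescued by earlier sampling alone. Ba13 at this dose can leave all three cytokines flat at both times, even though lung basophils transcribe Cd200r3. The cause is unknown.

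Two changes are therefore needed. Stimulate with the anti-FcεRIα antibody MAR-1 at 1 µg/mL, which can induce all three without priming, and collect at 3 hours, when background is lower. Include unstimulated and isotype wells. Experience is not uniform across laboratories, so retain Ba13 and separate 24-hour wells in the first run to check both choices.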